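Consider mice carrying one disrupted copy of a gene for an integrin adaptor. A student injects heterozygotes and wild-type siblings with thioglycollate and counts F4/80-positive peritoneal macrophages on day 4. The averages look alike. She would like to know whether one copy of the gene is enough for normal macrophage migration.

Let cells arrive at rate J and leave at per-cell rate k. Then dN/dt = J − kN, which settles at J/k. In this simplified model, slowing both equally is invisible.

Now trigger exit briefly, making arrivals negligible. The remaining fraction becomes R ≈ exp(−k′t), where k′ is the stimulated loss rate, and J has dropped out.

She should therefore inject LPS or PBS intraperitoneally on day 4, lavage at four hours, and calculate R = LPS count / PBS count. Higher heterozygote R suggests defective exit. Because adhesion and death also deplete lavage, she needs transwell measurements whatever she finds.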